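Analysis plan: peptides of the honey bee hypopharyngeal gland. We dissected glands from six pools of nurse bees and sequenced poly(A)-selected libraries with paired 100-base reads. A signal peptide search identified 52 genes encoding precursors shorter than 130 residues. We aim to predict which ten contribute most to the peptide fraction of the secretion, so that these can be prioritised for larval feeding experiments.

The primary measure will be coverage of the coding sequence (CDS). Whole-transcript TPM will be secondary, because a long, deeply covered 3′ UTR can lift a gene with little coding RNA into the top ten. Transcript length normalisation does not remove such unevenness.

Following splice-aware genome alignment, we will verify all 52 CDS boundaries against the reads. Multimappers will be allocated fractionally and inseparable paralogues pooled. Depth will equal aligned bases within the CDS divided by its length, with mate overlaps counted once. Genes will be ordered by the six-pool mean of 1,000,000 × depth / summed depth of all coding genes.

Before selection, we will examine coverage for each leading gene and each gene whose position differs sharply between measures, requiring reads over the mature peptide. Ratios of 3′ UTR to CDS depth will be compared among similar-length transcripts within each library. Disagreements caused by UTR reads will be settled in favour of the CDS.

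This correction is reasoned but unbenchmarked, and it ignores translation, processing and stability. If enough secretion is available, mass spectrometry will test the selection.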